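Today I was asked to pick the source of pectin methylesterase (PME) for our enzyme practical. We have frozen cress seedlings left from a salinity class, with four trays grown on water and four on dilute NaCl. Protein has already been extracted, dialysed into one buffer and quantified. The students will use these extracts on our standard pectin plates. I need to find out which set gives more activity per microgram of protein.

A halo reflects what the extracted enzyme does among the gel's ions, whatever surrounded it in the plant. That would trouble me if I were asking whether salt stimulates PME in living cress. Such stimulation can vanish on extraction, and I would need salt-supplemented gels and a measurement of wall methylesterification.

However, the students will be using these very extracts on the standard plates. Extractable activity under those conditions is exactly the quantity I need, so the ordinary comparison is right.

I'll load 5 µg protein from each of the eight extracts in equal volumes, with both sets on every plate. A boiled sample will show the background, and a dilution series will confirm that halo size still responds to loading. The plates can sit overnight at 37°C before I stain them with ruthenium red and measure the areas, treating each tray as one replicate.

If one set gives consistently larger halos, it goes to the practical. If I can't tell them apart and both give clear halos, I'll use whichever is more plentiful.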